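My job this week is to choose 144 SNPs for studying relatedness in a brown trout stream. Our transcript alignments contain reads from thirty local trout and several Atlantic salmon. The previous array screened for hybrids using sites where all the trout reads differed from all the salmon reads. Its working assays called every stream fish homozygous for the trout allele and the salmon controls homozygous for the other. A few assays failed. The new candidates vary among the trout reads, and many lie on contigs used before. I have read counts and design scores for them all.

Many of these contigs have already given an invariant result in the stream, so I should ask whether that counts against them. It would if the earlier sites had been predicted to vary among trout. Finding only one allele would then suggest erroneous reads or a rare haplotype, and those same reads might be propping up my new candidates. I would send such contigs to the back of the queue.

Here, though, the old sites were chosen as differences between species. The alignments predicted one allele in trout and another in salmon, and that is exactly what the genotypes showed. No prediction was contradicted, so ordinary selection is appropriate.

1. I will pool candidates from previously used and unused contigs, with no penalty for the uniform trout calls.
2. I will count minor-allele support using trout reads alone, so that species differences cannot slip in. I would like at least three reads, preferably from different fish. That favours common alleles, which suits relatedness work.
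3. I will check the flanks for known variants and likely intron boundaries. On the few contigs where an assay failed, I will stay away from its oligo sites, since the trouble was probably local.
4. I will rank the survivors by read support and design score, holding any colleague's favourite gene to the same rules. Then I will take the best 144, with one per contig to limit tight linkage.
5. After genotyping, I will flag loci with heterozygosity above about 0.9 as probable paralogues, which are a familiar problem in salmonids.
6. I will report assay success and the polymorphic fraction of working assays, with binomial intervals, and multiply them to get usable yield.

I cannot forecast polymorphism from the hybrid screen, because it never looked for variation within trout. This run will give me that baseline.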